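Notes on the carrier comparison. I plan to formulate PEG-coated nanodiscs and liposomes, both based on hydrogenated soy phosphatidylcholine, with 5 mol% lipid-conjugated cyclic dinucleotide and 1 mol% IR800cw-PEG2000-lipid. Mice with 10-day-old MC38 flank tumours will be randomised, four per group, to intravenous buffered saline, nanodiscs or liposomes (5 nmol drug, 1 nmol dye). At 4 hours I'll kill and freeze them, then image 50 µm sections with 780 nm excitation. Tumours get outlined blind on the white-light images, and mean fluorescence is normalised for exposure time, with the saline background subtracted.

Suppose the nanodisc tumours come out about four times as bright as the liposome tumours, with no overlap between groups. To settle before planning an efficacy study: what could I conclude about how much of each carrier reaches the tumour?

If a fourfold difference proved misleading despite clean saline controls and blind outlining, the fault would lie in converting fluorescence into amount of carrier. Saline animals reveal autofluorescence, but cannot show whether a dye molecule is equally bright in both formulations, stays with its carrier, or has left the blood.

Unequal brightness would require the liposomes to lose about three quarters of their signal relative to the discs. Cyanine dyes can self-quench, but this one is sulfonated, held on a PEG tether and present at the same 1 mol% in similar lipid, roughly 7 nm apart on average. Dye inside a liposome is still excited and detected, and 50 µm sections attenuate little near-infrared light. A modest difference is plausible, but fourfold is unlikely. Reading dye-matched stocks with and without detergent would size it.

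The labelled lipid could also transfer to albumin or lipoproteins, perhaps faster from disc rims. To create the whole result, transfer would have to be extensive and the acceptors much better at entering tumours. Assuming the usual long, saturated anchor, exchange from these rigid bilayers should be limited over 4 hours, although the image cannot prove that particles are intact.

Finally, unperfused tumours contain circulating carrier. Blood occupies roughly a few percent of tumour volume, and PEGylated liposomes should still be circulating well at this time. This probably adds a similar signal to both groups, compressing the ratio. Explaining the result would require severalfold more nanodiscs in blood and little extravasation of either carrier.

The reasonable conclusion is that nanodiscs bring roughly four times as much carrier material per unit of tumour at 4 hours, which justifies an efficacy study. This is a relative measurement at one time, and does not give percentage of injected dose, cumulative exposure or active drug released inside cells.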